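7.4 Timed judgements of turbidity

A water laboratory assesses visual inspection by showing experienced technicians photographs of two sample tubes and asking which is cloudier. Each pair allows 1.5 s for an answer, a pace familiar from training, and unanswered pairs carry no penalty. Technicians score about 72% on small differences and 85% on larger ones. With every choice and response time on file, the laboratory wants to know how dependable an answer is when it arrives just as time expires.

The working expectation is roughly 50% correct for both differences. Observers who know a window tend to require progressively less evidence as it closes. Merely truncating a fixed-bound diffusion model ignores this and can overstate final accuracy by around 20 percentage points.

First count omissions by technician and difficulty. Then fit individual trials, using response time (RT):

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0)

Require b1 ≥ 0, and select a by grid search for the least squared error. Evaluate each curve at 1.5 s and report the group confidence interval. The slowest bin is too optimistic because it includes earlier answers.

The diagnostic pattern combines a steep decline, a near-chance endpoint and rare omissions. Drift variability alone can approach chance only by leaving many trials unanswered. Compare fixed and collapsing bounds, both with drift variability, on omissions and late accuracy as well as BIC.

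The supporting evidence concerns motion judgements and is mixed across laboratories. Verify it for turbidity by checking that the RT tail is smooth and that the same regression does not falsely reach chance on fixed-bound simulations.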